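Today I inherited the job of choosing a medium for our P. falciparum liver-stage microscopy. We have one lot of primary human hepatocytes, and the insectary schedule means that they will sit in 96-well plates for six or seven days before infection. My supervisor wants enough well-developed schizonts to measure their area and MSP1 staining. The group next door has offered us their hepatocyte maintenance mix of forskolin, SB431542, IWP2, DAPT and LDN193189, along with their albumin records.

Those records tell me about differentiation, whereas I need to know about schizonts. I expect the full mix to do no better than B27 medium, and probably to give fewer and smaller parasites. Three of its components help on their own, but their benefits do not survive in the complete recipe, and nobody knows exactly why. I will therefore pick additives individually by what the parasites do.

My base will be serum-free Williams' E with B27. Cells in conventional serum medium lose much of their permissiveness two to five days after plating. B27 buys about another week, which simply omitting serum would not.

Since size and MSP1 are our priorities, my leading candidate is IWP2 at 0.5 µM, though it may not raise counts. Separate wells will get SB431542 at 10 µM, mainly for counts and MSP1, or DAPT at 5 µM, for counts and size. I have no reason to expect help from forskolin or LDN193189.

Dosing will start the day after plating, with daily changes, and resume after the three-hour inoculation. Going back to serum medium at that point would forfeit the IWP2 benefit.

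My firmest rule is that any mixture must beat both the base and its best single ingredient, with donor and sporozoite batch held constant. I will include the neighbors' mix on those terms, because the evidence against it is limited and comes chiefly from one strain. Pairs and triples are untested, so they face the same hurdle.

Day three is too soon to see size differences, so I will image on days five and seven. I will keep counts, HSP70 area, DAPI and MSP1 as separate scores, and tally host nuclei to catch cell loss. I need about 100 schizonts per well, with medians compared across three or more independent experiments.

Finally, 3 µM CHIR99021 should shrink day-five schizonts without altering counts if Wnt signaling is involved. That still will not exclude direct drug action on the parasite.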